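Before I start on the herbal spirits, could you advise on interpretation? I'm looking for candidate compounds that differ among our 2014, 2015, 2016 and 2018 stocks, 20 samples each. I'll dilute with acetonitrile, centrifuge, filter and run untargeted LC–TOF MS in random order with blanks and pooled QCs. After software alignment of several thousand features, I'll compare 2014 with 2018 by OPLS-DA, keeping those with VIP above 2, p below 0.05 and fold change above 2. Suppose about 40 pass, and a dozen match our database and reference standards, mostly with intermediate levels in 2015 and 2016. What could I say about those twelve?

Let's follow one of the twelve from bottle to peak table. When we add acetonitrile, it can stay dissolved or leave with precipitated polysaccharide and protein, and at the filter some may stick to the membrane. It then passes through the column and competes with its neighbours for ionisation. Could those losses mimic a difference? Recovery or suppression would have to differ about twofold between years. With the same kind of spirit prepared identically, most losses should be shared, so they mainly limit which compounds we see. Random order spreads drift across the years, while blanks and pooled QCs expose background and unstable signals.

Next the signal divides among isotopes, adducts and fragments, and the software may split or misalign a peak. With thousands of features, p below 0.05 alone could admit a hundred or more by chance, and VIP comes from the same data. But a chance twofold difference between groups of twenty is unlikely for a peak that behaves well in the QCs. Matching standards ties our twelve to real compounds, even if the forty include duplicates. Better still, 2015 and 2016 played no part in selection, so their mostly intermediate levels add support. Artefacts are unlikely to explain the set.

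Finally, we trace the compound back to its source. It could have formed or decayed during storage, or started at a different level in that year's herbs. Batch variation could reach twofold, which would matter for a claim about ageing, but either origin gives a real difference among your stocks.

We can therefore call the twelve identified candidate markers of these stocks, differing more than twofold in relative signal between 2014 and 2018, with most showing intermediate levels in the intervening years. The plan suits that aim. Report each compound's direction and fold change, leaving absolute concentrations and any claim that ageing caused the changes to targeted follow-up.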